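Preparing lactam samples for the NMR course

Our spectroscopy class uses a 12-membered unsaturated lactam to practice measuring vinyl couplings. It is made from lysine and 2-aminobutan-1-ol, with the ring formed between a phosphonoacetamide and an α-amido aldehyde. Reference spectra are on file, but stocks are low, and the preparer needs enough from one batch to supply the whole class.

1. Install 2,4-dimethoxybenzyl (Dmb) on the ε-nitrogen of Nα-Cbz-lysine, where it promotes closure. Use 2,4-dimethoxybenzaldehyde (1.3 equivalents), NaBH₃CN and acetic acid in methanol overnight at 40 °C.
2. Phosphonoacetylate that nitrogen afterward, because reductive amination requires the free amine.
3. Keep the aminobutanol amide as NH. Dmb there might seem to aid folding, but it can abolish cyclization, probably by hindering the aldehyde.
4. Oxidize and cyclize a small portion first, checking for monomer by MS, because this placement rule rests on limited evidence.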